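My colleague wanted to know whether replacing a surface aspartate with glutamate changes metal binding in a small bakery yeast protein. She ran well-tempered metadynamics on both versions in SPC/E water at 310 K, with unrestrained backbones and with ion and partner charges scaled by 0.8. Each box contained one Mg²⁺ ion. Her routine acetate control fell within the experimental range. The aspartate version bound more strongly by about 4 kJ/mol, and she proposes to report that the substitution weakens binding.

Her common scaling factor is appropriate. A shared value of 0.8 causes trouble when magnesium is compared with calcium, because it can underbind calcium at carboxylates and produce a false magnesium preference of about 3 kJ/mol. Both of her boxes contain magnesium, and her control supports its parameters. She should keep 0.8 for both proteins and finish the usual analysis.

1. Confirm that the runs biased both the distance to the carboxyl carbon and the ion's water coordination number, since magnesium sheds water slowly. The switching radius should give a bulk coordination number of six. Look for repeated binding and release.

2. Check that both boxes are neutral and that contact distances between magnesium and oxygen stay near 0.21 nm.

3. Reweight each run to obtain the bound and unbound populations, Pb and Pu. Calculate ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex), where Vu is the accessible unbound volume. At low ionic strength I, the activity coefficient for charge z follows log₁₀γ ≈ −0.52z²√I.

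4. Use the same bound-state definition for both proteins, such as an ion–carbon distance below 0.4 nm. Then widen it to include solvent-shared pairs and see whether the ranking holds.

5. Subtract the two standard free energies and estimate the uncertainty from independent runs. Her backbones were free to move, so there is no restrained conformation to vary, although she should confirm that the side chains sampled their alternative orientations.

If the gap remains near 4 kJ/mol and clearly exceeds its uncertainty, she can report as planned that the model predicts weaker magnesium binding after the substitution. If it shrinks to 1 or 2 kJ/mol, she should call it unresolved. Neither outcome calls for giving the two proteins different scaling factors.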